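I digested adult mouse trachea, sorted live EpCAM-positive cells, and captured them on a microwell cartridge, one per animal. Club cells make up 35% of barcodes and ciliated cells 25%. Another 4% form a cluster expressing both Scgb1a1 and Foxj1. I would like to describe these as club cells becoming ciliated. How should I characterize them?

First test whether they are attached pairs. Junctions can survive digestion and sorting, and a joined pair settles into a microwell just as it enters a droplet. Estimated doublet rates in epithelia can approach 30%, while the cartridge's specification covers only chance co-loading.

Cluster each animal separately and score cell cycle, keeping proliferating clusters. Then ask four questions.

1. Are UMI and gene counts higher than in both parents?
2. Does the cluster lack its own markers? Cells making cilia should express genes such as Deup1.
3. Do DoubletFinder calls concentrate there, using a 20% expected rate, pN = 0.25, and pK from a sweep?
4. Does its mean normalized profile correlate at 0.99 or above with the average of the club and ciliated means, and better than with either alone?

If all four hold, remove it and report putative doublets, then merge the samples and repeat at 10%. These are working thresholds, so keep clusters with singlet-level counts or distinctive markers. Before claiming a transition, stain sections to confirm both programs within individual cells.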